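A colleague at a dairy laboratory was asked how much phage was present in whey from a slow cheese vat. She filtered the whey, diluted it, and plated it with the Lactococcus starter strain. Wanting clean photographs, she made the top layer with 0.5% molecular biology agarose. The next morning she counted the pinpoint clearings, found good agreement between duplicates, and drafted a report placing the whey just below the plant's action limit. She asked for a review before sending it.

Counts like these arise when phage from one infected cell spreads through the top layer and kills enough neighbors to leave a visible hole. An infection that stays too small goes uncounted, and duplicates share that error.

The main weakness is the gel concentration. Overlays of 0.5-0.75% can understate titer severalfold, easily enough to reverse her conclusion. Simply diluting the agarose may not be enough, because at the same low percentage it can give plaques half as wide as agar does, or smaller, with lower counts. She should hold the report and do the following.

1. Prepare ordinary bacteriological agar at 0.3%, or 3 g per liter of her usual broth, along with 0.2% and 0.5% versions. Use 1.5% agar bases.
2. Plate one whey dilution series in all three, in duplicate, in three independent runs. Keep host density, incubation and overlay volume constant. A 10 mL overlay is a reasonable start, and thinner layers may behave differently.
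3. Let the plates set level for 30 minutes at about 20 °C, or longer for 0.2%. Incubate them lid-up if the layer might slip.
4. Photograph them beside a ruler, measure isolated plaques, and calculate PFU/mL as plaques ÷ (milliliters plated × dilution).
5. Compare log titers to find where softer agar stops adding plaques. Within that plateau, take the softest overlay that sets dependably and keeps plaques apart, normally 0.3% for routine work.
6. Fix that recipe and state it in the report. Check which overlay the action limit assumes, since different recipes do not give directly comparable titers.

The evidence behind this advice is narrow, and restricted movement is an inferred explanation, so her own plates must show how much it matters for this phage. Even a plateau shows only the best recovery under her conditions, and some infectious particles may still be missed.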